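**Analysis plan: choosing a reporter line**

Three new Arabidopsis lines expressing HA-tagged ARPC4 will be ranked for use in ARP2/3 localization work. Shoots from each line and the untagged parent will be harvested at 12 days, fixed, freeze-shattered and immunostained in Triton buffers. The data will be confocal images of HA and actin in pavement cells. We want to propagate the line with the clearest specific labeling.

**Preparation.** The ranking depends on retaining the complex. Although ARP2/3 is Triton-resistant at 1% in microsomes, working experience with tagged ARPC4 leads us to expect its loss during staining unless shoots are pre-fixed with the crosslinker MBS. With aldehydes alone, we could discard a good line.

All shoots will therefore receive 400 µM MBS for 20 minutes, followed by one hour in 200 µM MBS with 2% fresh formaldehyde and 0.5% glutaraldehyde. Both steps will use room-temperature PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) with 0.05% Triton, and MBS newly diluted from dry DMSO. Washed, shattered tissue will be permeabilized for an hour in PBS with 0.1% Triton.

**Measurement.** Vacuolated pavement cells will be selected by actin labeling, which demonstrates antibody entry. We will record HA intensity at fixed settings, average it by plant, and subtract the untagged mean. Granular or nuclear staining is expected and will not count against a line.

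**Decision.** We will propagate the line whose signal stands most consistently above the untagged background.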